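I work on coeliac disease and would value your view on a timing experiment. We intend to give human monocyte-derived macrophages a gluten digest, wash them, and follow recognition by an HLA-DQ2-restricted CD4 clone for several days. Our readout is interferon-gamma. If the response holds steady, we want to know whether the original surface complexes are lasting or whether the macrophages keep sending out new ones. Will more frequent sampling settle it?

A T cell responds to an old complex and its replacement alike, so even frequent sampling cannot separate them. You need to erase recognition and watch for its return.

In Epstein–Barr virus-transformed B cells, 20 minutes on ice at pH 3.1 does this for class II as well as class I, and the cells present again. The class II evidence covers several HLA-DR epitopes and one HLA-DQ epitope from viral proteins, which is too narrow to vouch for gluten on macrophages. Incomplete removal would mimic resupply, while injury would hide it.

First compare mock treatment with one-to-three-minute and 20-minute exposures to ice-cold 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. Neutralise with excess medium, wash, and reculture with digest available. Test viability and recognition immediately and after two days, fixing samples on collection and using unfed cells for background. If cells die or fail to recover, try milder conditions. If recognition remains, adjust the exposure.

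Choose the mildest treatment that gives survival, complete loss and return. Then apply it after withdrawing the digest, and read any recovery as evidence of resupply.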